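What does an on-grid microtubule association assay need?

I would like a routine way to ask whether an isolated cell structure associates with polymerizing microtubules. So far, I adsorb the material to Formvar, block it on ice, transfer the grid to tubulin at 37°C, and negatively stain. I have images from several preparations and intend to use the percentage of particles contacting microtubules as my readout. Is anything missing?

You are missing a block at the temperature of the assay. After cold blocking alone, the support itself can bind microtubules at 37°C, so even inert particles acquire contacts. Your existing percentages could be inflated and should be measured again.

Keep the cold block, rinse, and **give each grid 15 minutes on 10% goat serum at 37°C**, with protease inhibitor cocktail diluted 1:100. Rinse briefly before starting polymerization. The suspected cause is that heat reveals unblocked surface, which warming in plain buffer would leave available.

First run three kinds of grid without sample, counting microtubules in random fields. An unblocked grid shows that the tubulin assembles. A cold-blocked grid shows what your present procedure leaves behind. A grid blocked at both temperatures should carry very few, and if it carries more, increase the warm blocking time and try again.

Some background always needs accounting for, so judge your particles against latex beads of similar size and identical treatment. The evidence for warm blocking is largely qualitative, serum is not known to beat warm albumin, and other films require separate validation.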